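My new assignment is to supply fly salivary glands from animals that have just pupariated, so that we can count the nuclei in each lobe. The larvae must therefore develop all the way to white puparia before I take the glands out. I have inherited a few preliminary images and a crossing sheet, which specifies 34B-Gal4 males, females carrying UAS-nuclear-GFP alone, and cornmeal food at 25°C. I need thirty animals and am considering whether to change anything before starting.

The routine choice is a catalogued gland driver, and its weakness is that the catalogue may not describe everywhere it acts. If I were expressing hid, that would matter greatly. With that transgene, 34B gives no surviving larvae, most likely because essential cells outside the glands die too.

My females carry only nuclear GFP, though. Nothing in this cross triggers cell death, and the glands stay in place until I dissect them. Some fluorescence in another organ should neither prevent pupariation nor alter a count made on an isolated lobe. I'll keep 34B and follow the sheet, including the usual food and temperature.

I'll set up several uncrowded vials and check a few third instars for a clear signal. Then I'll pick white puparia and dissect them promptly, well before the glands break down during metamorphosis. A DNA counterstain will reveal any nuclei that GFP misses. I'll image through the whole depth of each intact lobe, leave attached fat body out of the counts, and record which lobes came from the same animal.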